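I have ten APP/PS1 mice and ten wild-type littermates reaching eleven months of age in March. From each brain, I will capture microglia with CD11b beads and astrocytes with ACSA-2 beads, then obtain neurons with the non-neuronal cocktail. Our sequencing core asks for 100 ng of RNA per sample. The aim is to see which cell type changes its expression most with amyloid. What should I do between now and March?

Rehearse on spare mice of similar age, ideally of both genotypes, and settle two questions.

First, what is in the neuronal tube? It collects whatever the antibodies miss. It may be at least 90% neurons, or it may hold enough endothelial cells or oligodendrocytes that unequal carryover looks like an amyloid response. Assay Cldn5, Pecam1 and Olig2 alongside Map2 by RT-qPCR. If the vascular markers are substantial, put 10 µL of CD31 MicroBeads in with the 20 µL of anti-biotin beads, allow 12 minutes at 2–8°C, and run the same column. If Olig2 is substantial, try removing O4-positive cells before the cocktail. Neither fix is assured, because laboratories get different results, so assay again after any change.

Second, how much RNA do you get? Some preparations give hundreds of thousands of neurons or more, while others give around 25,000, which may miss your core's requirement. If yours falls short, request 3′-end libraries with unique molecular identifiers for all three cell types, so that library chemistry does not confound your comparison.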